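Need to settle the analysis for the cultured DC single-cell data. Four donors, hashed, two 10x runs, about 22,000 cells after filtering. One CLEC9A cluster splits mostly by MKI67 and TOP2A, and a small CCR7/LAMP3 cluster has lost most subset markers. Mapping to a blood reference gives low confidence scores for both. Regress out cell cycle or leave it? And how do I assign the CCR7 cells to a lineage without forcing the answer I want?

I'd leave cell cycle in for the main analysis and label the split as cycling and noncycling cDC1s, provided both express CADM1, BATF3 and IRF8. Proliferation is real biology in these cultures, and regression can remove differentiation signal. As a sensitivity check, I'd regress S and G2M scores and see whether they merge.

The CCR7/LAMP3 cells are probably mature DCs (the mregDC state), which both cDC1s and cDC2s can become. Low mapping scores are expected, since blood contains few mature or cycling DCs.

For lineage, I'd fix the rules first:

- Check hash doublets, UMI counts, mitochondrial reads and representation across donors and runs. Hashing misses same-donor doublets, so add scDblFinder.
- Build cDC1 and cDC2 signatures from the CCR7-negative cells, excluding cycle and maturation genes.
- Train a classifier on three donors and test on the fourth, choosing a confidence threshold before scoring CCR7 cells. Anything below it stays unassigned.
- Cross-check against a tonsil or tumour reference containing mature DCs, without treating UMAP proximity as ancestry.

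Even confident calls are provisional, because the classifier learned from resting cells. If they remain ambiguous, I'd report "CCR7+ mature DCs, lineage unresolved". If origin matters to the conclusion, I'd sort CCR7-negative cDC1s and cDC2s, mature them separately and profile them as a reference.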